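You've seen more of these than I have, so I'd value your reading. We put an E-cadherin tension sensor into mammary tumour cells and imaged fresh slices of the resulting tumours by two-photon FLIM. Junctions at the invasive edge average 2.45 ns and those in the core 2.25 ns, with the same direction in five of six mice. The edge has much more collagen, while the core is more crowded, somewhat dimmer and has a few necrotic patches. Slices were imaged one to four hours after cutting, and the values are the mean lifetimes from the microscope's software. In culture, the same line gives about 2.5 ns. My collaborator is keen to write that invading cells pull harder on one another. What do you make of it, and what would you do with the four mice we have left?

I wouldn't write that yet. The direction fits higher tension at the edge, but the edge resembles your cultured cells, so the core is what needs explaining. My first suspect is short-lived autofluorescence contributing more to dim core pixels, which the software's mean averages in. Next come hypoxia, acidity or slice deterioration, then intermolecular FRET at crowded junctions. Collagen second harmonic leakage would shorten edge lifetimes, so it wouldn't explain this. Even a real force difference could mean that the core is relaxed.

Before using more mice, pool junctional photons and refit, excluding necrotic areas. Fit each whole field with two exponentials and the instrument response. If a fast component is supported, treat it as probable autofluorescence, fix its lifetime for that field's junctions and report only the slower one. Plot lifetime against brightness and time since cutting, and see whether the gap survives matching for both.

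Assuming the four aren't yet implanted, I'd do this:

- Give each a sensor tumour and a contralateral tailless control, if your protocol allows. A similar gap in the control argues against force. Use it as a baseline only if it reaches junctions, reads shorter than the sensor and is steady across regions.
- Image within a fixed, short window in warm, oxygenated medium, alternating edge and core.
- Remeasure slices after 30 to 60 minutes in 20 to 50 µM Y-27632 or vehicle. A contractility-dependent gap should shrink in the sensor alone.
- Measure autofluorescence in unlabelled tumour tissue, if available, to check that it matches the fast component.

If they already carry sensor tumours, prioritise the inhibitor comparison and add acceptor photobleaching to see whether the regional gap persists without FRET. Analyse per mouse either way.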